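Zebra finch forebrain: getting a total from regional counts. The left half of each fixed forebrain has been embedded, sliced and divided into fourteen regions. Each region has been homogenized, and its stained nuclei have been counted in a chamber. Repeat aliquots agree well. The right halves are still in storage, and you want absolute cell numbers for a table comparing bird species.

Likely problem: The regional sum may be much too low. Small losses probably accumulate as many fragments are cut, trimmed and transferred, even without washes or visible leftovers. Repeat aliquots cannot reveal nuclei that never reached the homogenizer.

Remedy: Homogenize and count each right forebrain unsectioned. Match the left side's outer boundaries and treatment of fiber tracts, since any mismatch will look like loss. For each bird, calculate F = intact count / sum of the fourteen regional counts. Multiply that bird's regions by its F before averaging across birds, and report the raw counts and factors too.

Checks: F should be similar among birds, and intact totals should agree with independent counts of the same structure. Corrected sums match intact totals automatically, so that agreement proves nothing.

Limits: Scaling assumes symmetric sides and equal proportional loss across regions and cell types. It cannot fix selective loss. Finely dissected mouse cortex can need a factor near 1.4, but finch forebrain requires its own measurement.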